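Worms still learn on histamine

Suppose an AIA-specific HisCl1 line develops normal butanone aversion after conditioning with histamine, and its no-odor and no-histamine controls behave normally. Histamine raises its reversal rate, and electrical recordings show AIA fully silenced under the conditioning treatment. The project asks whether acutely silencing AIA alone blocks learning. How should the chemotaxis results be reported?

Accept the negative result. Normal learning in a restricted line misleads when it is used to deny AIA any role in butanone learning. Testing that wider claim takes a broad gcy-28d line with the channel knocked down in AIA.

Your question concerns silencing AIA alone, for which a specific line is the right tool. The reversals suggest that the channel works, and the recordings verify the silencing. Present those measurements beside the learning scores, and report that acute silencing of AIA alone does not block learning under these conditions.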